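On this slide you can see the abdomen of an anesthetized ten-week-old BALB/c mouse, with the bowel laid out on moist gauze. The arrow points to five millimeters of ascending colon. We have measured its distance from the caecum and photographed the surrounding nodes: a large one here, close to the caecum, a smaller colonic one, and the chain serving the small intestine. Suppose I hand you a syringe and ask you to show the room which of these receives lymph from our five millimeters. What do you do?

You inject 10 µl of black Chinese calligraphy ink just under the serosa. The spot stays tight, and within seconds you should see that large node darken.

Would any black do? No. India ink and graphite make a tidy spot that goes nowhere, and you would blame your hands. What about Evans blue or Chicago blue? At 2% they travel, but so broadly that you lose the assignment.

Now, these are qualitative impressions from one brand of each ink. So buy AMI if you can, and rehearse in the ileum, looking for a compact deposit and a blackened vessel and node inside a minute.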